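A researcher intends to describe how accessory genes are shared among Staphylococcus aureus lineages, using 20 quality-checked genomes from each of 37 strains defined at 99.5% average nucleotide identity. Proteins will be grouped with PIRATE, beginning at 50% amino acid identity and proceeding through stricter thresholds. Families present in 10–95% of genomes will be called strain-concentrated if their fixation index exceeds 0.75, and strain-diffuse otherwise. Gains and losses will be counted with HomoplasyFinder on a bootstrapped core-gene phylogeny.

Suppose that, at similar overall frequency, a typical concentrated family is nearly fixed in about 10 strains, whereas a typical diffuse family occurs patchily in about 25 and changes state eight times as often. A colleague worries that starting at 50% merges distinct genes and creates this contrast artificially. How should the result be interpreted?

PIRATE forms broad families at 50% identity, then uses stricter thresholds to resolve variants within them, and separates paralogues. If distinct genes do remain merged, their family is scored as present wherever any member occurs.

To create this contrast, merging would therefore have to turn stable genes into patchy ones. However, combining genes that are each fixed in particular strains simply gives a family fixed in more strains, still with a high fixation index. Pooling rare phage genes could widen a family's apparent range, but those genes must already vary within strains. Merging also hides replacements of one variant by another. It could misplace some families, but is an implausible source of an eightfold difference at similar overall frequency.

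The result should be read as two real patterns of inheritance. Concentrated families are mostly passed down within lineages, with few gains or losses. Diffuse families turn over repeatedly across many backgrounds, as expected of phage and plasmid genes. HomoplasyFinder gives minimum numbers of changes, so the eightfold figure is an approximate measure of relative turnover.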